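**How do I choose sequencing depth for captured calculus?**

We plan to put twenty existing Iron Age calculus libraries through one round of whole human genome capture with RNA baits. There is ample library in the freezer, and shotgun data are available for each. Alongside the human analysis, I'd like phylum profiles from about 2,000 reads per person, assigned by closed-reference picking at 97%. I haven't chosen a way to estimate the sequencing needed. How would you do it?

**Best answer**

People often worry about consuming more irreplaceable calculus, but your frozen libraries make new sampling unnecessary.

The awkward part is that your planning data come from before a treatment, and your requirement lies at the far end of an analysis performed after it. Each stage of that analysis has its own retention rate, and checking one tells you little about whether the next has shifted. For you, the stages are 16S alignment and OTU assignment. Scaling straight from shotgun data would probably overstate the second and leave you well short of 2,000.

In ancient calculus, whole human genome capture can reduce the assigned fraction by roughly half while the aligned fraction holds steady. Neither human content below 1% nor longer human fragments protects you. This is an observed effect with no established explanation, and the surviving reads still give similar phylum profiles.

Estimate assigned reads as N × p × r. N is the captured 16S count, p is your shotgun assignment rate, and r is the ratio of captured to shotgun rates, initially 0.5. With p = 0.4, you need 10,000 16S reads per person, or about double the shotgun depth.

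That starting ratio has a narrow evidence base, so capture several libraries first and analyse them exactly as you did their shotgun versions. Update r, confirm that duplication is low enough to justify more reads, and then order the rest.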